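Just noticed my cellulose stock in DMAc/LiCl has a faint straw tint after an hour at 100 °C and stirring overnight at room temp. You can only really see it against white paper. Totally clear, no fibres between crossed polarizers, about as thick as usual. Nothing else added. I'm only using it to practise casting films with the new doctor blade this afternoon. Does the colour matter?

No, go ahead and cast. A faint straw tint is common after heating cellulose in DMAc/LiCl and usually comes from traces of coloured solvent by-products. With a clear solution, no fibres and normal viscosity, your stock is well dissolved and shows no sign of meaningful degradation.

For practice, try a 500 µm gap on clean, level glass and draw steadily at about 1 to 2 cm per second, working in the hood with DMAc-resistant gloves. Let the film set in air for 10 to 20 minutes, immerse it in water, and wash through several changes to remove the LiCl. Clamp the edges while it dries to limit wrinkling, and cap the stock between casts, since it absorbs moisture and can gel.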